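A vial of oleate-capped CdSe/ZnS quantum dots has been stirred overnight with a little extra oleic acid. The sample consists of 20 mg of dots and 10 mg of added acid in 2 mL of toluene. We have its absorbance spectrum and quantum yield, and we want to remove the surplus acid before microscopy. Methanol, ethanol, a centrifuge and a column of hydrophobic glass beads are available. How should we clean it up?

The choice follows from the phases that form when alcohol meets the sample.

Octadecene-based crude remains a separate oil under methanol. That oil can coat silanized beads and hold the dots while impurities wash out. In that case, loading with ethanol is a mistake, because the beads retain less oil and precipitated dots do not stick unaided.

Here the liquid is toluene, which mixes completely with methanol, and the little free oleic acid dissolves too. Without a second liquid phase, there is no film to preserve. Alcohol will simply produce suspended agglomerates, and a centrifuge collects those by density, with no need for adhesion. Ordinary precipitation is therefore right.

Add methanol until the sample stays cloudy, then centrifuge. Inspect the supernatant under ultraviolet light, and if it still glows strongly, add more methanol and spin again. Decant it and redisperse the pellet in toluene.

Recovery is final absorbance times volume divided by initial absorbance times volume, using dilution-corrected first-exciton peaks. Remeasure quantum yield, since alcohol can also strip bound ligands.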